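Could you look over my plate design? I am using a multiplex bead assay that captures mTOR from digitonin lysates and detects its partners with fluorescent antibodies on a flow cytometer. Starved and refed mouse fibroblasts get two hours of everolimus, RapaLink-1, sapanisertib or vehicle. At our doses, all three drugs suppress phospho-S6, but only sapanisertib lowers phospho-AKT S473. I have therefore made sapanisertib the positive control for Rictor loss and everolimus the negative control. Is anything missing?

Your fluorescence comes from partners that stay attached through extraction and remain accessible to antibody. That need not track kinase output, so your controls may behave backwards. Everolimus and RapaLink-1 recruit FKBP12 and can lower both Raptor and Rictor recovery while sparing phospho-AKT. Sapanisertib competes with ATP and can suppress phospho-AKT while leaving recovery intact.

Make refed vehicle your reference, and treat every drug as a test condition. Keep sapanisertib, at its lowest effective dose, to ask whether kinase inhibition alone changes association. Add starved wells to help separate a blocked refeeding response from loss of existing complexes.

Harvest after an hour of refeeding, on at least four independent occasions, and save lysate for both phosphoproteins. Divide each partner's signal by captured mTOR, then by the corresponding vehicle ratio. Check decreases by IP and denaturing Western, since a masked epitope also dims a bead.

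Describe confirmed decreases as reduced recoverable association, as separation could occur during lysis. Evidence beyond one fibroblast line is thin, so run a pilot plate first.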